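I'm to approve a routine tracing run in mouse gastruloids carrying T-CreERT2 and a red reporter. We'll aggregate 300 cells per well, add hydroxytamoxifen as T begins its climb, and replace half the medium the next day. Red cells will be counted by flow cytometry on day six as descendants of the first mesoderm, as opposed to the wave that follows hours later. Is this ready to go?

The inducer will be around for both waves, while the machinery that answers it is increasing. Wherever that happens, starting early needn't favour the early cells. The outcome depends on how much each group can respond during its exposure.

In embryos, early tamoxifen with this driver labels late cardiac mesoderm about three times as completely as early, probably because T is stronger later. For gastruloids that is only a suspicion, but half a medium change won't end the exposure. I could end up crediting the first wave with the second wave's fates.

I'll hold the run until I've accounted for driver strength as well as timing. I'll fix gastruloids from both waves, stain them together for the oestrogen receptor domain, and compare nuclear intensity after equal induction, using identical imaging. A rise would warn of a late bias. Simply dosing before T appears is unattractive, since in embryos that gives sparse label.

Then I'll start the drug progressively later in parallel wells, perhaps at four-hour steps, and measure the labelled fraction of each marker-defined cell type. The types that lose label first should be the ones from the first wave.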